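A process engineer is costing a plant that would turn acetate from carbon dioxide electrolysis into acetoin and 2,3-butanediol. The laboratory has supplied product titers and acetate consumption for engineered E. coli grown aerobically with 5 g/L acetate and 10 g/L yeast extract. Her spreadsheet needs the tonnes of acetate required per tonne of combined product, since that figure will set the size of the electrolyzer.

Feedstock demand is the reciprocal of yield, so any misassigned product carries straight into equipment size. Measured diols comprise what acetate adds plus what the broth would give anyway. Hence:

Demand = acetate consumed / (diols with acetate − diols in a matched acetate-free culture).

At 10 g/L, extract alone can give nearly the whole titer. The denominator then almost vanishes, and demand becomes enormous. Omitting the control undersizes the electrolyzer, while including it merely describes a process that hardly converts acetate.

A usable estimate therefore requires new cultures. Request buffered mineral medium with trace metals, vitamins, 5 g/L acetate and 0.88 g/L aspartate, preferably with an ldhA adhE deletion host despite the aerobic conditions. Hold pH near 7 and pulse acetate back to 4 g/L. Aspartate is needed only at startup, so cost it once per batch. Keep the vitamins, whose omission can cost about half the reactor yield.

A provisional net yield of 0.07–0.09 g/g implies 11–14 tonnes per tonne, against a theoretical minimum of 2.7. Support for that range is slim and confined to E. coli W derivatives, so measure it in the intended strain before sizing anything.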